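A protein biochemist would naturally assume that an untouched sugar attachment site still receives its sugar. Yet making the adjacent export motif acidic can prevent attachment in cell-free translation, possibly because the transferring enzyme reads those residues too. The export mutant then has two faults.

Likewise, prolines introduced to deny the herpes protein gB its final conformation also deprive it of its closed starting conformation, probably because both need the same unbent helix. Each edit reaches beyond its target.

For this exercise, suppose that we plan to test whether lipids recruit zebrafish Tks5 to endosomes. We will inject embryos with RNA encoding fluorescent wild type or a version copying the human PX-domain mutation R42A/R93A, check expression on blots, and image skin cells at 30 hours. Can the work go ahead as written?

To solve this, notice that a compound mutation is being imported on trust. Where activities depend on overlapping parts, their combined loss can pass for the loss of one. Lipid binding corresponds to the export motif, and a partner contact to the unexpectedly missing sugar. A diffuse mutant could thus overstate the need for lipids.

In human TKS5, R42A alone removes detectable lipid binding, yet MT1-MMP association and most endosomal recruitment survive. It is R93A, which still binds lipids, that abolishes both. Fish may differ, so add each equivalent single mutant, measure lipid binding, and test co-immunoprecipitation with fish MT1-MMP. Attribute reduced endosomal intensity to lipids only where partner association survives.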